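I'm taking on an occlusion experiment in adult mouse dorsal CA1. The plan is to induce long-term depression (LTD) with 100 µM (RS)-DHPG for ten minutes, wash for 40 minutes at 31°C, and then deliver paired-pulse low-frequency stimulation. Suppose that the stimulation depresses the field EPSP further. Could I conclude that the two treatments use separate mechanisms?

That argument needs the first treatment to have exhausted its mechanism. Whenever a first stimulus does only part of the job, a second can add to it through the very same pathway, and being customary doesn't make a stimulus exhaustive.

My first stimulus is doubtful. In adult rats, for unexplained reasons, 100 µM leaves about half of the available CA1 LTD uninduced, as the EC50 is near 120 µM dorsally and 70 µM ventrally. I can only suspect this in mice, but if it holds, I might announce two mechanisms where there is one.

So I'll locate the plateau first. Dorsal rat slices need about 1 mM, and I'll test separate mouse slices from 10 µM upwards in roughly threefold steps, checking that 3 mM adds nothing to 1 mM. I'll also check that combined mGlu1 and mGlu5 blockade prevents that depression, and then attempt occlusion at the plateau concentration.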